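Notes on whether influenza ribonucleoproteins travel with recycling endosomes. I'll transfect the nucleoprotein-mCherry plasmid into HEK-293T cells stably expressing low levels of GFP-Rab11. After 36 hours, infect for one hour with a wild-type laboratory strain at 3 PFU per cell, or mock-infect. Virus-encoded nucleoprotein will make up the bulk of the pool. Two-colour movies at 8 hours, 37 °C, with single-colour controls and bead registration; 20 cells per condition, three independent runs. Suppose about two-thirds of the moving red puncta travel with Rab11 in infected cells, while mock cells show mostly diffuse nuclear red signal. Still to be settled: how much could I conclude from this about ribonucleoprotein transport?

Let's start with what differs between our labelled complexes and ordinary ones. The mCherry tag is bulky, and a ribonucleoprotein built entirely from tagged nucleoprotein might work poorly. Here, though, each segment carries dozens of nucleoproteins, mostly untagged and virus-encoded. To mislead us, that tagged minority would have to redirect complexes onto Rab11 carriers. Some loss of replication efficiency is plausible, but creating a new transport route is unlikely, particularly as Rab11 engagement runs mainly through the viral polymerase.

Next, we compare infected and mock cells. Both have had the same time to express the fusion, so the diffuse nuclear mock signal argues against spontaneous aggregation or endosomal targeting of the tag. Infection also changes nuclear export and rearranges Rab11 membranes, however, and those effects do not cancel. Could we be seeing free nucleoprotein or chance overlap? Crowding can produce overlap in a still image, but hardly shared trajectories for two-thirds of moving puncta, and our controls cover bleed-through and registration. At 8 hours, exported ribonucleoproteins are the likeliest identity, which viral RNA FISH could confirm.

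We can therefore reasonably conclude that much of the visible, mobile ribonucleoprotein travels with Rab11-positive carriers in these cells. The two-thirds describes detectable moving puncta, each possibly holding several segments, and the remainder could include carriers too dim in green to see. Showing that transport requires Rab11 would take depletion or a dominant-negative mutant, and the marker alone does not establish that these carriers remain conventional recycling endosomes during infection.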